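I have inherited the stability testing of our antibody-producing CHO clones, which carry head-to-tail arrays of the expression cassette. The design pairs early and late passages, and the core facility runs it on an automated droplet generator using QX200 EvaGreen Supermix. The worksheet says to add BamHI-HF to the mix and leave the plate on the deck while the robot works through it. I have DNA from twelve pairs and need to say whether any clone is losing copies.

What am I actually counting? An intact array occupies one droplet, so it could shrink substantially and still count once. Pairing passages will not rescue that. Everything depends on cutting before partitioning, and BamHI-HF can be nearly inactive in this supermix at room temperature. Waiting on a robot's deck is no better than waiting on my bench.

After confirming that the enzyme cuts between cassettes and spares both amplicons, I will make two 22 µL mixtures, each with 1× supermix, 5.5 U of enzyme and 140 ng of DNA. One gets 15 minutes at deck temperature, and the other gets 15 minutes at 37 °C. My gel will also carry untreated DNA and a digest in the supplier's buffer. I expect only the warm mixture to match the control smear, though the evidence is too slim to skip looking.

If neither matches, I will digest separately and dilute into the mix. If warming works, I will add it before loading the robot, check that blanks gain no positives, and confirm one clone's count against predigested DNA.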